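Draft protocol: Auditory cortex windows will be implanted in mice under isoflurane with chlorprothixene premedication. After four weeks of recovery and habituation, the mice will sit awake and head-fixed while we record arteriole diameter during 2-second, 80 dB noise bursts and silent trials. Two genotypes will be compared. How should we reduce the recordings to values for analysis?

Comments: A sedative in a vascular protocol catches the eye, because a drug acting on vessels can flatten the differences being sought. Chlorprothixene can nearly eliminate evoked dilation while sparing wide-field calcium responses, although labs disagree and anyone imaging under it should check.

That requires the drug to be acting during recording. This dose will have cleared weeks earlier, and awake imaging is the preferred way to study normal coupling. The standard analysis applies.

1. Average trials for each vessel.
2. Calculate 100 × (peak − baseline) / baseline, and report silent trials alongside.
3. Match vessel size and depth between genotypes.
4. Compare groups using one mean per mouse.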